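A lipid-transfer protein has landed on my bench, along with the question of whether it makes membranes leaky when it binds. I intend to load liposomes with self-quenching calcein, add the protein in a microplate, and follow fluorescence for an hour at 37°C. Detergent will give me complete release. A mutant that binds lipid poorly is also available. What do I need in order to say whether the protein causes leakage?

The fluorescence in each well will come from dye that escapes anyway plus dye the protein releases. Subtracting buffer wells assumes that protein leaves the first part unchanged. That is questionable in a red cell assay where human cells reportedly lyse in phosphate-buffered saline alone, and seemingly less with bovine serum albumin (BSA). I don't know that liposomes do this, but if my protein reduced background leakage, real activity could read level with buffer.

I will run buffer and equimolar BSA baselines together, with time-zero and detergent wells. If both stay near time zero, either serves. If they differ, I cannot assume BSA is right, particularly as albumin binds lipids. I will repeat with triplicates of an unrelated inert protein at the test concentration and use a protein zero only if it agrees with BSA.

The mutant may retain activity, so it will serve as a specificity test. If the control proteins disagree, I will show both baselines and call a borderline signal leakage only if it grows with dose or drops specifically with the mutant.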